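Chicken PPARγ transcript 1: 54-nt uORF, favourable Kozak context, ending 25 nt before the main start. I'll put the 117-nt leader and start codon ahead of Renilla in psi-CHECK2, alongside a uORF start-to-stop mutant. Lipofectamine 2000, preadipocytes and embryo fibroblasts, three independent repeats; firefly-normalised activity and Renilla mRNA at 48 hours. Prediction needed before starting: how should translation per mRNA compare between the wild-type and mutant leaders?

The uORF begins about 38 nt into the leader, and its favourable context should capture a substantial share of scanning ribosomes. After translating it, these have only 25 nt in which to reacquire initiator tRNA before the main start, so reinitiation should be inefficient. Renilla production from the wild type will depend on leaky scanning and this limited reinitiation. Changing the upstream start to a stop removes the diversion, because scanning subunits do not recognise stop codons.

The constructs share their promoter, coding sequence and nearly all of the leader, but they may differ in mRNA stability. Termination at the uORF could trigger nonsense-mediated decay, lowering wild-type activity independently of translation efficiency. Dividing by Renilla mRNA accounts for this, provided transfection efficiency cancels in both measurements. Renilla mRNA should therefore be normalised to firefly mRNA, since a housekeeping reference alone would leave differences in plasmid delivery uncorrected. Residual plasmid DNA would also fail to cancel, as it pulls the apparent mRNA levels together. DNase treatment and a no-reverse-transcriptase control handle that, and it would tend to misstate the size of repression without reversing it.

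The effect might also be peculiar to the reporter. However, ribosomes encounter the uORF before reaching either coding sequence, and the native leader and spacing are retained. Native downstream sequence could modify the magnitude, but abolishing repression would require something unusual, such as an internal entry route, which nothing here suggests. It would not alter the reporter comparison in any case.

Translation per mRNA should be lower with the wild-type leader than with the mutant in both preadipocytes and embryo fibroblasts. A rough estimate is a two- to fivefold increase on removing the uORF, with the size possibly differing between cell types. Any rise in mutant mRNA should be too small to explain the whole rise in activity.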